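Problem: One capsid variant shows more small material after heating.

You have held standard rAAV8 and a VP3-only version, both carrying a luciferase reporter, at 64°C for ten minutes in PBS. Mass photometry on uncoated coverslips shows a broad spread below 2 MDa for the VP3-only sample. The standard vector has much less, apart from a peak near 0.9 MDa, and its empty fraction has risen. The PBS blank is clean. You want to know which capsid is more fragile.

Only the standard vector has VP1/VP2, which probably explains why heating makes it stick to glass. VP3-only capsids keep binding and unbinding, and the accompanying false low-mass counts resemble fragments. Blanks lack capsids and miss this background.

Plot negative masses too, including both unheated controls. Calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. If the spreads on both sides of zero track U, suspect background, and require sedimentation evidence before claiming fragmentation. Test the 0.9 MDa peak with nuclease. Because full capsids may disappear preferentially, claim ejection only with verified empty-free material or an internal standard.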